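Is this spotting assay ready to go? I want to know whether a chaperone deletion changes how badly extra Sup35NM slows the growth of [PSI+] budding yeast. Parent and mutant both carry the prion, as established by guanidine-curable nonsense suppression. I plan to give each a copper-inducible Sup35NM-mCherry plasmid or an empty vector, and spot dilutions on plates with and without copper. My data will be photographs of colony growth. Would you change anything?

**Best answer:** Your plasmid suits this experiment.

There is one job for which I would have told you to replace it. When people overexpress Sup35NM-mCherry and look for foci to decide whether a strain carries [PSI+], they get false negatives, because prion-carrying cells usually look diffuse with that fusion. That kind of scoring calls for Sup35NM-GFP and a known positive control.

You are measuring growth, however, and you know the prion status from a separate test. The mCherry fusion increases toxicity in [PSI+] cells, as the GFP fusion does, and you never need to see a focus. So follow the ordinary procedure:

1. Pick several independent transformants for each combination of strain and plasmid.
2. Grow them in medium that selects for the plasmid, without added copper, so that you aren't inducing the fusion before the assay starts.
3. Adjust the cultures to the same density and make the same serial dilutions of each.
4. Spot equal volumes on selective plates with and without inducer. For the CUP1 promoter, 50 µM copper sulfate works. Put parent and mutant on the same plate, along with their empty-vector controls.
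5. Incubate the plates together and photograph them at the same time.
6. Within each strain, compare the fusion with the empty vector on copper. This separates the cost of the fusion from any copper sensitivity or slow growth caused by the deletion. Use the plates without added copper to check that you spotted similar numbers of viable cells.
7. Compare the size of that growth defect between parent and mutant, and check that the independent transformants agree.

A consistently larger or smaller defect in the mutant answers your question. Keep the mCherry construct and run the assay as you planned.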